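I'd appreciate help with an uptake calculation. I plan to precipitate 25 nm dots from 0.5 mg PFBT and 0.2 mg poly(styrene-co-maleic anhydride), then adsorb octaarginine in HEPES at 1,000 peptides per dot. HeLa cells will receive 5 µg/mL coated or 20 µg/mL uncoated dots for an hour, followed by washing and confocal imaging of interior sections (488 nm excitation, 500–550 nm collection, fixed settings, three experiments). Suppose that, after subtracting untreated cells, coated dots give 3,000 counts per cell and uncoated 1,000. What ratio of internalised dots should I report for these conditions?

Follow a coated dot through your experiment. In HEPES, octaarginine settles onto its carboxylated surface, while most of the emitting PFBT stays buried in the hydrophobic core. The peptide doesn't absorb at 488 nm and has little means of repacking that core. A shift of a few nanometres in PFBT's broad bands would change your signal only modestly, whereas erasing the difference would take a threefold change in brightness. Comparing equal concentrations of both stocks at your settings would confirm this.

Over the next hour, the dot binds the membrane and enters an endosome. It meets acid and proteases that may strip its coat, but PFBT fluorescence is largely insensitive to both, and little should leave during washing and prompt imaging. Some coated dots will stay stuck outside, but interior sections let you exclude the cell rim. The signal you measure should therefore track internalised dots in both groups.

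Report about 3:1, coated to uncoated, from 3,000 divided by 1,000, stating that this is after one hour at 5 and 20 µg/mL respectively. Dividing by dose gives 12-fold more signal per unit concentration supplied, but that is a separate quantity and predicts uptake at equal doses only if uptake is linear.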